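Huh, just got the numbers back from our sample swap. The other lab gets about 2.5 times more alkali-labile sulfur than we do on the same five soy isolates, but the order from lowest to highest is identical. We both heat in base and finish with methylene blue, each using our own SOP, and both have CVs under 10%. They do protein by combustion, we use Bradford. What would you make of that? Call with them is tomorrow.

That looks like a systematic difference in release yield or calibration, with both labs ranking the isolates reliably. My bet is the digestion, since alkali-labile sulfur depends heavily on base strength, temperature, time and when zinc is added. If your SOP includes ascorbate, try omitting it, since release needs no reductant and ascorbate can lower the yield in hot NaOH. Next is the sulfide standard: an oxidised stock inflates results, so ask whether either lab titrates theirs, and whether standards go through the heating.

The protein assays could contribute, but if Bradford reads below combustion, as is likely with incompletely dissolved soy, it would make your values higher.

Before the call, swap SOPs and recalculate both datasets per gram of powder to remove that variable. Then propose exchanging one sulfide standard and running two isolates plus BSA under both SOPs in both labs. If the gap follows the SOP, just agree on one.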